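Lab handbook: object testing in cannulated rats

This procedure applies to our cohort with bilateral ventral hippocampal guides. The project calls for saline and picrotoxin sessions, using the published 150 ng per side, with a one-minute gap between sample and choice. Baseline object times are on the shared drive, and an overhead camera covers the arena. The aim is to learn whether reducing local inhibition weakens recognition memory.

1. Pilot the dose, and lower it if seizure signs appear. Most rats can show them at this "subconvulsive" amount, and at 100 ng, without shock or water restriction. Experience differs among labs, so check our animals.
2. Observe continuously from infusion until testing ends, because onset is usually within 5–30 minutes. Log wet dog shakes, facial twitches, wild running, clonus and postural loss for every rat.
3. Fix exclusions beforehand so that outcomes cannot influence them. Remove rats that convulse or explore for less than 5 seconds in either phase.
4. Compare sampling and line crossings across treatments. The drug can shorten exposure, and reaching 30 seconds does not cancel a difference.
5. Compare the index, (novel − familiar)/(novel + familiar), and plot it against signs and sampling. These are the first explanations to consider for a low score. If the deficit does not survive without them, write "impaired novelty preference" and list them.
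6. Add counterbalanced muscimol sessions, piloting 250 ng ventrally. Short gaps need not bypass the hippocampus, as dorsal inactivation can impair one-minute recognition.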